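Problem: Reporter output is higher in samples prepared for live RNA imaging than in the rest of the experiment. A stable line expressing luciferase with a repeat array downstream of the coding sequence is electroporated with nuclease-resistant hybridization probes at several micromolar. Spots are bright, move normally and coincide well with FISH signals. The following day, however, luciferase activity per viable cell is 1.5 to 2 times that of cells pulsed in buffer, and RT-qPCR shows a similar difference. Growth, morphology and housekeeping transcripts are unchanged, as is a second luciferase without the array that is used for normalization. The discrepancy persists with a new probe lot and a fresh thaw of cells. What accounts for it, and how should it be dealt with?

The probes are most likely raising the reporter mRNA level, as 2′-O-methyl probes against a long 3′ UTR array can at micromolar doses in some cell lines. The probable but unproven mechanism is that dense, nuclease-resistant duplexes impede decay, raising RNA and protein together while spots look normal. Agreement with FISH cannot exclude this, because both methods count the same enlarged pool. The unchanged second luciferase argues against a general response, although induced transcription remains possible if the two promoters differ.

1. Compare the targeting probe with a nontargeting probe of matching chemistry and dose. An increase with only the targeting probe implicates binding, while an increase with both suggests an oligo response.
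2. Test for slower decay by adding 5 µg/mL actinomycin D and running coding-region RT-qPCR at 0, 2, 4 and 8 hours in loaded and buffer-pulsed cells.
3. Titrate from about 0.1 to 2 µM, using luciferase as a quick readout. Choose the lowest dose at which detection plateaus with output matching the buffer control, then verify RNA counts by FISH. Around 0.4 to 0.8 µM is a good start, but check each line and probe chemistry.
4. Image earlier, around 2 to 4 hours after loading, to limit accumulation. This does not necessarily restore normal turnover.

If no dose gives both good spots and normal expression, try fewer binding sites or a degradable MS2 array, validated the same way. Take abundance and half-life measurements from probe-free cells, and report the effect alongside existing imaging data. Avoid applying a correction factor, because the bias will vary with probe uptake and time.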